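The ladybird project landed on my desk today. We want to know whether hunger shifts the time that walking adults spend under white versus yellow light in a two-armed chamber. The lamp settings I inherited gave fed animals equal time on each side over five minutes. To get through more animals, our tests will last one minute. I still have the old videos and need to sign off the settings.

What does that five-minute balance actually promise me? Time in an arm is roughly the fraction entering multiplied by their mean stay. If one lamp holds ladybirds longer, it has probably been turned down until fewer approach it first. It would then catch up late, and my one-minute tests could favour the other lamp regardless of hunger.

I don't know whether these lamps differ that way for ladybirds, and some pairs are fine. From the videos I will count first entries and, separately, plot the fraction in each arm every second. An early lead that later reverses would expose cancelling biases.

Either way, I need a match for the window I will use. I will test fed animals for one minute at several ratios, calculate (white time − yellow time)/(white time + yellow time), and fit it against log ratio to find zero. A new batch must put the whole confidence interval within ±0.15.

Should first entries remain lopsided, I will report that and compare hungry animals with fed controls on each readout, keeping their light exposure the same.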